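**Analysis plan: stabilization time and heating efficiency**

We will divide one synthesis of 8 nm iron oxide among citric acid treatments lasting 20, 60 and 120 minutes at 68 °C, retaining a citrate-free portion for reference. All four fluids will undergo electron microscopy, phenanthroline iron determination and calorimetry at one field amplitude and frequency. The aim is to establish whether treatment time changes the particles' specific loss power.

The natural first choice is to divide power by the mass calculated from phenanthroline. However, acid etching may leave half the iron in species that are assayed but scarcely heat. Increasing dissolution could then masquerade as declining particle performance.

Our primary denominator will therefore be magnetic oxide mass, measured separately for each final fluid. Known aliquots will be frozen at 250 K and scanned to 5 T. Following diamagnetic background subtraction, a linear high-field fit will supply the zero-field intercept m₀. We will calculate

heated oxide mass = (m₀/σ) × (heated volume/aliquot volume).

The bare-core magnetization σ will match the post-treatment diameter, with about 50 A·m²/kg used for 7–8 nm. Specific loss power will equal heat capacity times warming rate, corrected for background and losses, divided by this mass in grams.

Phenanthroline results will serve to calculate F, the ratio of magnetic iron (0.70 × oxide mass) to total iron. A reference value far from one will prompt a review of σ and calibration. We will report F, σ and field conditions, and propagate uncertainty in σ before interpreting any trend.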